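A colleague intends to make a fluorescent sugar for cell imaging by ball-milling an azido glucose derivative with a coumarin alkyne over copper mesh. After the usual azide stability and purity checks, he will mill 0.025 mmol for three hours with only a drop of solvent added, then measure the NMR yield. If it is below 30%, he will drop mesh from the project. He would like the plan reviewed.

The measurement is suitable, and a high yield would settle the matter. My objection is to the rejection rule, because mesh can fail this test and still be a good catalyst.

The coupling of a bulky tetraphenylethene azide with a propiolamide would fail it, at around 10%. Sodium ascorbate lifts that three-hour yield about threefold, possibly by supplying Cu(I) from the oxide on the metal and keeping it reduced. With ascorbate in the jar, an eight-hour run more than doubles the yield again. I would not assume that a sugar and a coumarin gain as much, or at all, but finding out takes little material.

If the first result is poor, he should set up matched reactions, one as written and one containing 5.0 mg of sodium ascorbate (1.0 equivalent). He should quantify both against an internal standard after three hours and after eight, retaining the additive and the extra time wherever each brings a clear improvement.

I recommend proceeding with one amendment: mesh is dropped only if both reactions miss his threshold at eight hours.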